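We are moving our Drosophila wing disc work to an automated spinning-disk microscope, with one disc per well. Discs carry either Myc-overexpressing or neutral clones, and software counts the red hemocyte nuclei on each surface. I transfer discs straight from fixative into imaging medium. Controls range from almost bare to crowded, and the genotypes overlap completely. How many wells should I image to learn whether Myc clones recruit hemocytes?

Before adding wells, titrate your washes. The software is counting many hemocytes that stick loosely to any disc. Recruited cells appear to grip harder, so moderate washing can reveal them.

1. Fix in 4% paraformaldehyde for 30 minutes at room temperature.
2. Wash in PBS with 0.1% Tween-20, for 10 minutes each time, with gentle rotation. Do this in tubes, since soaking in a stationary well may leave loose cells behind.
3. Plate both genotypes after each of zero to five washes, including a known recruiting condition, and plot counts against wash number.
4. Choose the point where controls are low and consistent but the positive control retains cells, probably three or four washes. If everything is nearly bare, wash more gently.
5. Apply that protocol to independent samples. Report wash-resistant hemocytes per disc, with wash number, duration and agitation.

Expect controls to lose a larger share of their cells. That unequal retention is your signal, so do not return to unwashed discs to avoid it. Results from other labs are mixed, so confirm the separation on your own plates before scaling up.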